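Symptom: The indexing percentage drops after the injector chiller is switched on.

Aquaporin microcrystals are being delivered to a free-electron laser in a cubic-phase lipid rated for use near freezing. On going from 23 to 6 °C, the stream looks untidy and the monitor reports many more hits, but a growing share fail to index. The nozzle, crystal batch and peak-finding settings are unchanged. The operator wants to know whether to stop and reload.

Likely cause: Untidy flow need not cost data. Chilled cubic phase can become stiff enough to extrude wider and collect in lumps that the pulses no longer break off. The extra thickness can give around twice the hits. Multiple-crystal shots lower the indexing percentage, but usable frames still increase.

Checks: Confirm that the mixture is within its cubic range. Sharp wide-angle rings indicate solid lipid or ice, which is a different fault. With the beam on, average dozens of stream widths per temperature, since offline tests understate the change. For a cold-to-warm width ratio r and warm hit fraction H, expect cold hits of very roughly 1 − (1 − H)^r. Then use the observed cold H in −(1 − H)ln(1 − H)/H to estimate the single-crystal share. Investigate damage or false hits if indexing is far lower.

Action: Keep collecting if indexed frames per collected frame have risen. Enable multi-lattice indexing before considering dilution, as single-crystal output is greatest near 63% hits. Evidence for this diagnosis is sparse, so confirm overlaps in the failed images and compare merges of equal size.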